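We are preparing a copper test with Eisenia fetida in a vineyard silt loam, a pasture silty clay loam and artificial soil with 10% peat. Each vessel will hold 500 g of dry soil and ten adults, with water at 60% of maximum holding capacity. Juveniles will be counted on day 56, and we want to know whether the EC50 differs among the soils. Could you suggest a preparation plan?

Change the watering to a shared suction of pF 1.6 (−40 hPa). At 60% of capacity, suction in your finest soil could be tens of times that in the artificial soil, confounding soil type with water availability.

1. Pack sieved soil as in the vessels. Measure dry bulk density and retention in triplicate, from pF 0 to at least 2.5.
2. Fit a van Genuchten curve, switching to a bimodal one if the fit is poor.
3. Read volumetric water content at pF 1.6. Total water per vessel is that fraction × water density ÷ dry bulk density × 500 g. Expect about 55% of capacity for artificial soil, and perhaps 65–80% for the others.
4. Add copper to slightly moist soil, then finish wetting each vessel separately to limit compaction. Count existing water and copper solution.
5. Check worm-free vessels after two days, and stay within 10% of the target value.

E. fetida gives valid controls under these conditions. Whether it breeds better than at 60% is unsettled, but moisture may also affect uptake, so run all three soils at pF 1.6.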